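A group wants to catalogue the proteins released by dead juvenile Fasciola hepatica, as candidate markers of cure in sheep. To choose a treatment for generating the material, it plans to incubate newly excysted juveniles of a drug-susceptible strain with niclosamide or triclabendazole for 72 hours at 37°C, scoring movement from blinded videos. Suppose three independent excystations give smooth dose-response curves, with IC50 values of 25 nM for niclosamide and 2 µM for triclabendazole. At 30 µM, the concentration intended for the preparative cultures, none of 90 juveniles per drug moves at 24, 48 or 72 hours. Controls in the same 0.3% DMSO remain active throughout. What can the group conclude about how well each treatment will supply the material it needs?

The curves show that niclosamide stops movement at about an eightyfold lower concentration than triclabendazole. With three excystations, blinded scoring and active solvent controls, I see little reason to blame chance, the observer or DMSO. At 30 µM, however, both drugs have reached the limit of the assay, so the potency difference says nothing about which would supply more material.

To yield that material, a juvenile has to go from motionless to dead, and then release its contents. The videos record only the first event. Niclosamide uncouples mitochondria, and a fluke short of ATP might stop moving well before its cells die. Triclabendazole can disturb microtubules and the tegument, which could also leave it still but alive. Three days of stillness makes death plausible, but the drug was present throughout, so sustained paralysis would look identical. Ninety juveniles make the observation precise without resolving that ambiguity.

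The proteins have several possible fates as well. A living, immobilised fluke may continue to secrete or shed its surface, filling the medium with products of stress. A dead one may keep most of its proteins inside an intact tegument for some time. Those that escape may be digested by its own cathepsins. A long protein list would therefore not prove death, and the two treatments could give quite different harvests despite identical videos.

For markers of cure, the most damaging mistake would be cataloguing the output of survivors, since those proteins could also appear in sheep whose treatment had failed.

The group can conclude that both treatments reliably immobilise juveniles, but cannot yet say that either supplies proteins from dead ones. I would run one small pilot of both at 30 µM before choosing. It should establish death by washout and a membrane-impermeant viability dye, against live and heat-killed controls, and measure parasite protein released per juvenile. The drug giving more protein from confirmed dead flukes should go forward. I am very sure the present data cannot rank them, though both may turn out to kill.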